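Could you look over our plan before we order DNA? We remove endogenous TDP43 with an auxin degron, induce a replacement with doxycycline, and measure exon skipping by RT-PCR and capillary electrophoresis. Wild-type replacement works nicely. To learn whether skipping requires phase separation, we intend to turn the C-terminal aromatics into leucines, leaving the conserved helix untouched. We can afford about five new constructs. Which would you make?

Spend your first construct on changing only the phenylalanines of the disordered C-terminal segments to serine. Retain the helix, tyrosine and tryptophans. Expect condensation to disappear while most skipping survives.

Your leucine design also removes the two tryptophans beside the helix. They contribute to splicing by an unknown mechanism, yet droplets form without them. You could therefore blame phase separation for a separate defect, however you deplete the protein or measure the RNA.

Use the remaining slots for a tryptophan-only mutant, a disordered-domain deletion and an RNA-binding deletion. The first exposes that separate role, and the deletions calibrate partial rescue.

Titrate doxycycline until each protein approaches the endogenous level, and confirm depletion of the original. Calculate skipping as skipped product divided by skipped plus included product, using molar amounts. Measure several endogenous exons, since targets differ in sensitivity.

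Image at matched nuclear concentrations, and test purified full-length proteins with and without RNA, spanning the physiological level of roughly 5 micromolar. The supporting evidence comes from one cell line, so verify both properties in yours.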